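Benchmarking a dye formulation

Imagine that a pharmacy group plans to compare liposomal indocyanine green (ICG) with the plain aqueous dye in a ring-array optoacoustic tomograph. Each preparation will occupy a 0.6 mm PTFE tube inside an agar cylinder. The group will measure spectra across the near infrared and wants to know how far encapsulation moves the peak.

Subtracting one peak position from the other assumes that the aqueous tube represents free ICG. Yet on a TriTom, 26.5 μM ICG in 0.81 mm PTFE produces a hollow-looking cross-section and a spectrum about 20 nm redward of its cuvette spectrum, with better-balanced bands. The outcome for liposomes, other bores and other scanners remains unsettled, so begin by checking both preparations.

Add identical tubes of water, nickel sulfate and 99.2 mM copper sulfate at equal depth. Match all absorbers to a peak optical density of 1 per centimeter and measure their cuvette spectra, A(λ). Inspect the dye cross-sections against the sulfates. Segment each tube, subtract background, and convert its mean signal S(λ) to P(λ) = S(λ) × A_copper(λ) / S_copper(λ).

Nickel tests the tomograph, since copper matches by definition. Each dye must then be compared with its own cuvette curve, even if its tube looks filled. If nickel agrees and aqueous ICG does not, keep the calibration, discard that tube curve as the baseline, and report the absorption shift from the cuvette measurements.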